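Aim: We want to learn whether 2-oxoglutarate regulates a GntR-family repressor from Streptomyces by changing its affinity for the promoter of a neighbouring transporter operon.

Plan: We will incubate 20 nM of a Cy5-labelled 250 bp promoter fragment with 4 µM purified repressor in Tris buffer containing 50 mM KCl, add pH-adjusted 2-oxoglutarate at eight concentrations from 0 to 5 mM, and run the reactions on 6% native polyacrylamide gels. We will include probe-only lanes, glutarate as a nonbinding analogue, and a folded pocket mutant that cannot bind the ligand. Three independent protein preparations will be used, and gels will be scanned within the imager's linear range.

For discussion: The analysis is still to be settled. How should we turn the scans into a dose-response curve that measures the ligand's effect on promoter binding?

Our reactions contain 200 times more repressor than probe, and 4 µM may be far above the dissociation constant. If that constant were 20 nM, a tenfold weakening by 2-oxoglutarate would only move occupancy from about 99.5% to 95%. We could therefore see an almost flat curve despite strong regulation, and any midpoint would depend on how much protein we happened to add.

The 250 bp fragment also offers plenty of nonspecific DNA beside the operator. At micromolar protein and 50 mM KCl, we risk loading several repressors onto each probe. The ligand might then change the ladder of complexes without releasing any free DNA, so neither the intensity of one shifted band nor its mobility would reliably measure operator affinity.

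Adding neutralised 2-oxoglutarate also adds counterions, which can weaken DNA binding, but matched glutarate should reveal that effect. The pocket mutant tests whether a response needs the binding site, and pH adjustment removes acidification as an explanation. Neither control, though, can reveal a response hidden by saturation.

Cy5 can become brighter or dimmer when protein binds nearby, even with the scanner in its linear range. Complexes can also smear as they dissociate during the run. Before relying on the free band instead, we should ask what else could make it change. Heavily loaded DNA may form aggregates that never enter the gel. A ligand that prevented this would restore free probe without weakening promoter binding, and because that too would require the pocket, our mutant could not tell the difference.

We will therefore build the curve from the discrete soluble complex, plotted against 2-oxoglutarate for each preparation, with the repressor lowered to about half occupancy if it is saturating. Alongside it we will report free probe, smear, well signal and missing probe, all scaled to equally loaded probe-only lanes, since normalising within a lane would hide lost precipitate. Keeping smear separate tracks dissociation during the run, and ligand-free lanes with clear wells let us estimate any change in Cy5 brightness.

We will read the curve as release only if the complex lost accounts for the free probe gained. Recovery from the wells or missing fraction would suggest solubilization, and would call for an affinity measurement in cleared solution.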